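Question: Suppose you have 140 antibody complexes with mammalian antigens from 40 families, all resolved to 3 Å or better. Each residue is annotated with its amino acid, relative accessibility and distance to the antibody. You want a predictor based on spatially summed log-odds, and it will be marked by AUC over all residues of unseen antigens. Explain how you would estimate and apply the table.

Model answer: A log-odds score needs a denominator, and the marking scheme here includes negatives of two kinds, some obvious and some difficult. A ratio discriminates between the populations from which it was estimated. Leaving the obvious negatives out of its denominator sacrifices the strongest contrast available, while those negatives still count in the result.

Buried residues are the obvious negatives, and non-epitope surface supplies the difficult ones. Using only the latter seems natural, since antibodies touch surfaces, but would lower AUC, because the sum works largely by recognising surface-like composition. It is an empirical point that modelling exposure separately does not win all of this back.

I would therefore keep buried residues in the denominator. In training folds split by family, I would call residues within 4 Å of antibody epitope and all others background, apply redundancy weights and pseudocounts, and calculate L(a) = log[p_epitope(a)/p_background(a)]. I would sum L over neighbours within Cα distance k, weighted by 1 − 0.8d/k at distance d, and search k from 4 to 28 Å. Accessibility would enter only as a tuned extra term, with no say in which residues build the table.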